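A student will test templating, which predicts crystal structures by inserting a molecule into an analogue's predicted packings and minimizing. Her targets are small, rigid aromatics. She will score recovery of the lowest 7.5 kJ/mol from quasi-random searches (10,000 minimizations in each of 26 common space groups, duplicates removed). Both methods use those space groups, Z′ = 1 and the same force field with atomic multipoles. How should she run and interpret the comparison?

A reference packing must be sampled, survive minimization and duplicate removal, and fall within the energy window. The main possible loss is at sampling, since an incomplete reference would distort recovery. However, 260,000 minimizations is generous for a small, rigid molecule with Z′ = 1, and low-energy minima are usually found repeatedly. A substantial fraction would have to be missing to change the conclusion, whereas a few narrow basins are the likely loss. Hit counts and a plateau in new low-energy structures can confirm this from the existing runs.

A templated packing may relax into the corresponding minimum, move to another, merge with a duplicate or fail through clashes. These outcomes are part of the performance being measured. Packings outside the chosen space groups or Z′ are excluded from both methods, and force-field errors are shared, so neither biases the comparison.

She should proceed as planned, using identical minimization settings and matching structures by packing similarity. She should report the fraction of unique reference structures recovered within 7.5 kJ/mol, whether the global minimum was found, and the cost against quasi-random sampling with equally many minimizations. Any new low-energy templated structures should be listed separately. High recovery at lower cost would show efficient reproduction of this model's landscape, without establishing which polymorph crystallizes.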